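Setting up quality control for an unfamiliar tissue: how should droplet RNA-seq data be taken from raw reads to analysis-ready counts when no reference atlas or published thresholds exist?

Filter leniently, cluster early, and let each library set its own thresholds. Judging whole clusters is safer than borrowing cutoffs, which can silently remove unusual cell types.

- Align with Cell Ranger or STARsolo, including introns and the mitochondrial genome. Good genome mapping with poor gene assignment suggests incomplete annotation, often short 3' UTRs.
- Call cells with EmptyDrops at an FDR of 0.001, and compare the result with the barcode rank plot and expected recovery. Keep the raw matrix. A large surplus with a separate low-UMI peak lacking its own markers suggests empty droplets. In that case, try Cell Ranger's --force-cells about 20% above expected recovery, keeping part of that peak visible, then cut at the library's trough.
- Apply a low floor of 100 to 200 genes. Within each library, flag cells more than three median absolute deviations below the median for log UMIs or log genes, or above it for mitochondrial fraction, but keep them for now.
- Normalise and cluster, starting with 2,000 variable genes and 30 PCs.
- Estimate ambient RNA with SoupX, where up to about 10% is ordinary. Empty droplets called as cells can inflate the estimate, so if it's far higher, recheck it at several tighter cell counts before correcting. CellBender is better for truly heavy background or nuclei, ideally with a GPU.
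- Run scDblFinder per library, expecting roughly 0.4 to 0.8% doublets per thousand cells recovered on 10x, depending on chemistry.

Now review the flags by cluster. Remove groups that combine low counts, high mitochondrial content and no markers of their own. Keep those with a distinct, coherent expression programme that recurs across samples, even if their metrics look poor, since neutrophils have little RNA and muscle and kidney tubules are rich in mitochondria. For doubtful clusters, intronic fraction is a useful tiebreaker, because cytoplasmic debris has very little unspliced RNA. A cluster defined mainly by Fos, Jun and heat shock genes usually reflects dissociation.

Recluster after filtering, and inspect samples separately before integrating. Check that losses aren't concentrated in one condition and that your conclusions survive stricter and looser cutoffs. Save the original counts, corrected counts and exclusion reasons together, and confirm any surprising population by in situ staining before naming it.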